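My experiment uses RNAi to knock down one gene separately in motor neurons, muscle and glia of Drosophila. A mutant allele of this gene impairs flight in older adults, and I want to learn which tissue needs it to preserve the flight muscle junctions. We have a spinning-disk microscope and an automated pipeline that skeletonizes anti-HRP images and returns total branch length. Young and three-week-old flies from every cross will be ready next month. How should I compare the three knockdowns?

Extend the pipeline to score Synapsin and dPak in each bouton before you compare tissues. A skeleton measures neuronal membrane, which can persist or expand as synapses deteriorate. Length may fall with one driver and rise with another, and a knockdown can move it in the opposite direction from a mutant allele of the same gene. Picking the cross with the shortest arbors could therefore point you to the wrong tissue.

Give each knockdown a control with the same driver and genetic background. At both ages, test flight and then label the dorsal longitudinal muscles for HRP, Synapsin and dPak. A 48-hour primary incubation at 4°C suits this tissue.

On the spinning disk, hold the fiber, region, field size and depth constant, because the length recovered depends on the volume imaged. Thirty planes at 1 µm spacing from the anterior surface of fiber D will do, provided that your optics resolve individual boutons.

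Make the software build both the skeleton and the bouton masks from HRP alone, and inspect some masks by eye. Segmenting on Synapsin would make depleted boutons vanish from the denominator. Next, set each marker's cutoff from young controls, lock it, and export 100 × positive boutons / all boutons for each marker and fly. Also export length, raw bouton number and density, which is 1,000 × boutons / length in µm. The raw number tells you whether a lower density merely reflects elongation.

For each driver, fit genotype, age and their interaction, allowing length to change either way. A tissue is implicated when its knockdown loses markers faster than its control, even if the arbor expands. Compare that result with flight, since staining alone cannot establish functional failure.

There is too little evidence to predict which way length will move for a given tissue. Process a small batch from each cross first, and use it to estimate effect sizes and the number of flies you need.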